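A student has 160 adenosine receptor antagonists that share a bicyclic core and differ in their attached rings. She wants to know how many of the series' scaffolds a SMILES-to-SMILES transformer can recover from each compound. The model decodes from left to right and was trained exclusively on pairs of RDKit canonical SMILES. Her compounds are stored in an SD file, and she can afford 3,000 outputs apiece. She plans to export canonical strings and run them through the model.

**1. When would canonical inputs work against a goal like hers?**

They are a risk when the model was trained on randomised, aligned pairs. Source and target then often share their opening tokens, and the model appears to learn to retain early atoms and alter later ones. A canonical string that starts in a substituent can therefore preserve that substituent while exposing the core to edits. With such a model, she would renumber the atoms and choose a string that spells out the shared core first.

**2. Should she change her planned inputs?**

She should keep them. Her model saw only canonical SMILES during training, so it has had no practice with freely reordered, aligned strings. Left-to-right decoding alone is no reason to reorder anything. Moving the core to the front would generally give it an unfamiliar kind of input and could lower recall. Canonical export is the right choice.

**3. How should she carry out and score the run?**

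She first standardises the compounds as the training data were standardised and writes one RDKit canonical SMILES for each. She then extracts their Bemis–Murcko scaffolds and removes duplicates to form the known set.

Next, she generates 3,000 outputs per input with the model's usual decoding settings, holding those settings constant across compounds. She discards invalid strings, extracts scaffolds from the remaining molecules, and canonicalises them so that each is counted once.

For each input, she removes its own scaffold from both the known and the recovered sets and calculates:

Recall = distinct known scaffolds recovered / number of known scaffolds.

She averages this over all 160 inputs. She reports recovery from the pooled outputs separately, since broad coverage by the whole series can hide poor coverage from individual compounds. Finally, she uses a substructure search to measure core retention and states the output budget alongside her scores.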